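When a treatment misses some of its targets, those cells carry on working and its effect is underestimated.

Mast cells given a gene by electric pulse illustrate this. Secretion is measured from the whole well, including cells that took up nothing. If only half carry the gene, roughly half its effect disappears.

Similarly, antibodies can remove nearly all of a mouse's neutrophils yet barely slow the breakdown of an oxidation-sensitive implant. Disabling oxidant production in these and related immune cells essentially stops it. Possibly the few neutrophils left are enough. Both readouts include untouched cells.

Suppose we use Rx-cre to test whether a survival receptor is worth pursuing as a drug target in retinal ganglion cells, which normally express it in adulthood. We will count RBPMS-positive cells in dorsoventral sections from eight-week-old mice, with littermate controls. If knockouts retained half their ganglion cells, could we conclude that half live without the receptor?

That inference assumes that deletion reached everything counted.

| System | Intervention | Cells missed |
|---|---|---|
| Culture well | Gene delivery | Untransfected cells |
| Implant | Depletion | Residual neutrophils |
| Retina | Recombination | Cells keeping the receptor |

The survivors might still depend on the receptor, and we would undervalue it. Unlike mixed cells in a well, however, retinal escapers can be avoided by location. Limited observations show complete Rx-cre deletion on the nasal side, with patchy deletion in the regions that dorsoventral sections cross.

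Mark each eye's orientation and side, and confirm that pattern by staining wholemounts for the receptor. Then cut nasotemporally and report nasal counts separately, against matched control fields. Co-stain the survivors, and accept only receptor-negative ganglion cells as evidence of survival without it.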